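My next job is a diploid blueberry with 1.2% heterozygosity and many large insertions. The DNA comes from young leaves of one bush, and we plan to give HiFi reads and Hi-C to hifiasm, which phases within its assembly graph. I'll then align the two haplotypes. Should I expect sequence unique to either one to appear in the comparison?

I'm measuring differences after processing, so I should ask whether the processing preferentially leaves differences behind. That would flatten the contrast, as when stained bacterial films retain extra dye during extraction and a real increase goes unseen.

A plant like this would make me wary of FALCON-Phase. It aligns haplotigs to primary contigs and keeps only the aligned spans, so divergent ends totalling tens of megabases can disappear. There I'd need full-length placements.

But that loss requires a step that crops finished haplotigs to alignment coordinates. Our assembler separates the haplotypes in the graph and never goes through that placement and mincing. There is no such script to fix.

I therefore expect assembled insertions to show up as sequence unique to one haplotype. I'll run hifiasm as planned, do our ordinary assembly quality checks, and align its two haplotype assemblies directly.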